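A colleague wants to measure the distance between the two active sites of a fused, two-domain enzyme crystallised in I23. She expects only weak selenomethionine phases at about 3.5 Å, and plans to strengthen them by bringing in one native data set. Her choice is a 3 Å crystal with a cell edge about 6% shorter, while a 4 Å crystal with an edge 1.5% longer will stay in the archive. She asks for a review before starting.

Reverse the order. For at least one two-domain protein in cubic crystals, cross-crystal averaging with a low-resolution partner 1–2% off in cell edge makes a domain recognisable, whereas a sharper partner about 6% shorter reportedly yields unreadable maps. Her enzyme may differ, so she should compare connectivity with each partner and with none. She should average first with the 4 Å crystal, provided it is non-isomorphous, highly redundant and strong in its outer shell. Then she should phase the 3 Å crystal by molecular replacement with each domain's averaged density, and measure the distance in that refined structure.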